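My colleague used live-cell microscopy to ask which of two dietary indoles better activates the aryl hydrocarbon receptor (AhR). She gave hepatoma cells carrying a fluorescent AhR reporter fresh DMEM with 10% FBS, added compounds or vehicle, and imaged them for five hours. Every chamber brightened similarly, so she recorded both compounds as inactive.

That verdict is premature, because the vehicle chamber brightened too. DMEM, even protected from light, can raise AhR reporter output as much as a few hundredfold, and FBS curbs this erratically. She should rinse the cells and repeat the short exposure in PBS and, separately, pure adult human serum, watching for detachment. She should then divide fluorescence per cell by the corresponding vehicle mean and report both fluids, since the stronger indole may differ between them. The background's size is uncertain for her reporter, so vehicle-only DMEM chambers belong alongside.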